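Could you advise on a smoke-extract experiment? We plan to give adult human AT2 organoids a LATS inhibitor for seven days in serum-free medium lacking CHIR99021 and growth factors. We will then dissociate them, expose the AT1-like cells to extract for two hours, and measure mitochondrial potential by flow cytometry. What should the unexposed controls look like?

They will come from a preparation driven as hard as possible towards one property, while your assay needs another. Past a certain intensity, a processing step can damage its own output. Spinning blood is an example: moderate centrifugation clears platelets that inflate a plasma lipid measurement, but long, hard spins nudge the reading up again, possibly because squeezed red cells release the lipid.

Your hard spin is withdrawal combined with LATS inhibition. It gives strong markers, but adult organoids can become shrunken, vacuolated and very hard to separate unharmed. Nobody knows why. Your controls may therefore be sparse and already injured, which could hide the extract's effect or exaggerate susceptibility.

Keep CHIR99021, growth factors and the usual inhibitors, and simply add the LATS inhibitor for the week. Strongly AGER-positive cells still appear, mostly transitional and mixed with AT2 cells, so gate on AGER. Digest in TrypLE at 37°C, pipetting and looking every four minutes; it may take thirty. The evidence for better health comes from appearance, growth and handling, so rewarm the cells before dye loading and confirm that controls respond clearly to an uncoupler.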